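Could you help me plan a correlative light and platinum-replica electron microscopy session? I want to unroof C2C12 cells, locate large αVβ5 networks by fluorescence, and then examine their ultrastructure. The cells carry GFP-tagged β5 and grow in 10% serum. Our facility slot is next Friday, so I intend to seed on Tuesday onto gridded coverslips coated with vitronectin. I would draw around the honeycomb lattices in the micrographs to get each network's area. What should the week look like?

Seed on fibrillar collagen I on Tuesday. It produces large networks in one to three days, while vitronectin needs something like ten and would probably leave you with focal adhesions and small patches on Friday.

**This week,** try both coatings and count the proportion of cells with networks at 24, 48 and 72 hours. The evidence for collagen being faster comes from example images, so it deserves a check. Practice unroofing on the gel too.

**On Tuesday,** prepare the surface as follows.

1. Working on ice with chilled materials, mix eight parts rat-tail collagen I at 3–4 mg/mL, one part 10× DMEM and one part 10× reconstitution buffer. Aim for about 26 mM sodium bicarbonate, 20 mM HEPES and pH 7.4.
2. Spin the mixture for 3 minutes at 9,000 g and 4 °C.
3. Draw it across the cold coverslips with a pipette tip, making the thinnest film you can, especially if you will map by TIRF.
4. Give it 5 minutes on ice and 30 minutes at 37 °C under 5% CO₂.
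5. Plate in your usual serum medium before the film can dry. Acidic collagen simply adsorbed to glass may not behave the same way.

**On Friday,** unroof, fix and stain for stonin1 and paxillin. Map the interconnected regions where β5 and stonin1 coincide without paxillin. Include cells on Matrigel, which should retain coated pits but lack networks, and β5-depleted cells, in which stonin1 should disperse. Check those controls without unroofing.

**For analysis,** transfer the fluorescence outlines onto the micrographs before tracing any honeycombs. Those lattices are clathrin and may occupy only about a fifth of a network, although that estimate is tentative. Report the whole outlined area as network size, then divide the lattice area within it by that total to obtain your own coverage value.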